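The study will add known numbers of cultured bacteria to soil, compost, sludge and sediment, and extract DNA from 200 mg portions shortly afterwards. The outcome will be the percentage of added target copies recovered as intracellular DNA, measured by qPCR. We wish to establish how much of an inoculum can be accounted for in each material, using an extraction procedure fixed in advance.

Cells will be washed off, clarified at 500×g and pelleted at 10,000×g before bead-beating, since lysing samples whole recovers less from fresh inocula on average. Soil, compost and sludge will receive EDTA and trypsin washes, and their solids will rejoin the pellet. Sediment will receive phosphate washes with polyvinylpolypyrrolidone and be lysed without solids, because the other recipe can recover almost nothing there. As findings vary among laboratories, a triplicate pilot will compare native 16S yields against washed, whole-lysed portions. Each material will then be assigned its higher-yielding procedure.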